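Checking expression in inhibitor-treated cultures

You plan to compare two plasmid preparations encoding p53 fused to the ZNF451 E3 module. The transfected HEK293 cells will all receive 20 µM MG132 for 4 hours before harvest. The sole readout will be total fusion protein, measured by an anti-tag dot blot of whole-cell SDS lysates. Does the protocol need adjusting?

Your readout is total fusion protein, which this 4-hour treatment doesn't significantly change. MG132 causes trouble when you measure SUMO2/3 on this fusion after immunoprecipitation from cleared lysates, because it lowers that signal. Labs disagree about that effect, so a SUMO measurement would call for your own comparison with vehicle.

An expression check doesn't depend on how much SUMO the fusion carries. Spot equal amounts of protein, stay within the linear range, and compare the tag signals. Run the protocol unchanged.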